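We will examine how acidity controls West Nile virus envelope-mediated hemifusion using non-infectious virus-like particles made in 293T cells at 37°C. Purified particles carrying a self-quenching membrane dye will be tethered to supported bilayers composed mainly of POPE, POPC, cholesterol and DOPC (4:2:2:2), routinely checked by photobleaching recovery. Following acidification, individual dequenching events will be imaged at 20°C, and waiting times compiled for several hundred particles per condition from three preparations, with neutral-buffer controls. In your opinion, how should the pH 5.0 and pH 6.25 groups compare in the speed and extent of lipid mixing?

I start with what single-particle dequenching relies on. It was developed largely with influenza virions, and it needs a labelled envelope, primed fusion proteins and a target membrane that those proteins can engage when acidified. West Nile particles broadly qualify. Their E protein needs no receptor to trigger it, and protonation releases the dimers, exposes the fusion loops and allows trimers to fold back.

My main question is whether these particles are primed. Material from 293T cells can retain uncleaved prM and vary in size, so some particles will fuse poorly or never. To erase the comparison, though, nearly all would have to be incompetent. These cells have furin, and secreted flavivirus subviral particles generally include a fusion-competent population. Both pH groups also draw on the same mixture, so I expect a lower ceiling on yield without a change in their order.

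I also pause over 40% POPE at 20°C, since pure POPE melts at about 25°C. Here it is mixed with low-melting phosphatidylcholines and cholesterol, and photobleaching recovery checks fluidity directly. PE and cholesterol should favour hemifusion, so that concern falls away.

That leaves the pH response itself. At 6.25, E is close to its activation threshold, and fewer subunits are active at any moment. Hemifusion needs neighbouring trimers at the contact site, so particles should wait longer and more should stall. At 5.0, activation should be nearly saturated. Acid can inactivate E when no target is available, but these particles are already tethered beside one.

I therefore expect pH 5.0 to give shorter waiting times and a larger fraction of particles undergoing lipid mixing. At pH 6.25, I expect slower, less frequent but detectable events, with almost none in neutral buffer. The speed difference may be modest because later steps limit the rate once activation saturates, and even at pH 5.0 many particles will probably never dequench.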